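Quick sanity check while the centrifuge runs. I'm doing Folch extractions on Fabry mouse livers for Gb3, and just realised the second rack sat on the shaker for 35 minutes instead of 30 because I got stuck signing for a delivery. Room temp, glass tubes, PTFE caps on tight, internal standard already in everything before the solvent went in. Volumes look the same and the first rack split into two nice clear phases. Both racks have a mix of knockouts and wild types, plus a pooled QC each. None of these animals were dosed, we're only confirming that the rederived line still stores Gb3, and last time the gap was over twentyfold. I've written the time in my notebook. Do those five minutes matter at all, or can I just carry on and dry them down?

Those five minutes don't matter, so carry on. Gb3 is stable in chloroform and methanol at room temperature, and extraction has essentially levelled off by 30 minutes. The caps were tight and the internal standard was already in, so any tiny change in recovery is corrected for and couldn't touch a twentyfold gap.

Once the second rack has spun and separated, collect the lower phases and dry them down as usual. Your notebook entry is all the follow-up this needs.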